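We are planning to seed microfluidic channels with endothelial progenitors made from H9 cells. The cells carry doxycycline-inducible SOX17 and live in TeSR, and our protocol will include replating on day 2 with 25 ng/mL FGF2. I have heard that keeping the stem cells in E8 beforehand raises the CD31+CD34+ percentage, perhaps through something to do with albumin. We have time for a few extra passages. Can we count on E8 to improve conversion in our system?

Yes. H9 cells programmed with SOX17 and FGF2 are exactly the case in which E8 helps. Following several passages in it, they come out at roughly 90% CD31+CD34+, whereas TeSR cultures convert less completely. Working only on the induction would forfeit that advantage.

The albumin story is one candidate among others, such as different medium components changing the cells' baseline state or their readiness to express SOX17. You don't need to choose among them, because using E8 itself covers them all. As for timing, three passages is a fair number to put in the calendar, with nothing magic about it.

You still need a sound induction. Maintain at least 500 ng/mL doxycycline for four to five days, and keep your planned replating and FGF2, because E8 does not remove the need for FGF2 to get strong CD31. Check CD31 and CD34 together on days 5 and 8. A poor reading should send you to SOX17 expression, the replating step and the FGF2 supply. Go ahead and switch before you make cells for the channels.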